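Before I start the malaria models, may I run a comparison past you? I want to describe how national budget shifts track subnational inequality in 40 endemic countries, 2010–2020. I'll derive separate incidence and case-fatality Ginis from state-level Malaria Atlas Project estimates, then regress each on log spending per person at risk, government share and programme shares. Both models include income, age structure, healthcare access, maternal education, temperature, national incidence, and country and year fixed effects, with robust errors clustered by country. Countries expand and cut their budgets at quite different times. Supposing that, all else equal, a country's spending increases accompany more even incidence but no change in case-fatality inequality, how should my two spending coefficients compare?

The spending coefficient should be negative for the incidence Gini and near zero for the case-fatality Gini, since more even incidence means a lower Gini.

Could the year effects swallow that signal? They would if everyone's budgets moved together, leaving little independent variation. But your countries expand and cut at quite different times, so plenty should remain once shared trends are removed. I'd keep them in.

With log spending, a 10% rise corresponds to a Gini change of about 0.095 times the coefficient. I'd report both estimates with their clustered intervals, reading them as within-country associations, with the case-fatality interval showing how large a change you can exclude.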